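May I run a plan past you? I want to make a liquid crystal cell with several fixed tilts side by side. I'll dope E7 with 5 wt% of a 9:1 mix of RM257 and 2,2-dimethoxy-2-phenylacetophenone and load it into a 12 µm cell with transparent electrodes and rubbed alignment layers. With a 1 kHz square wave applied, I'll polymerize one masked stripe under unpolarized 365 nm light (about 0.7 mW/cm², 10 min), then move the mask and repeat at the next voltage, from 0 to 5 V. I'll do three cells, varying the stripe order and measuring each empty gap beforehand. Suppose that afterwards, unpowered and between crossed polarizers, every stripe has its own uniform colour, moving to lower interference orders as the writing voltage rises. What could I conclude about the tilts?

Let's work out what the colour measures. Retardation is the gap times the effective birefringence, so planar E7 gives roughly 12 µm × 0.22, or 2.6 µm. Tilting the molecules towards the cell normal lowers that value.

Could the network lower it instead, by disturbing the order? With only 4.5% of a monomer that is itself liquid crystalline, we expect a small change, whereas losing one interference order takes about 20% of the starting retardation. Every stripe also gets the same cure, including the 0 V reference, and serious disorder would look hazy or mottled.

Could earlier exposures deplete monomer in later stripes? Diffusion over ten minutes reaches roughly 0.1 mm, so that mainly affects the edges of broad stripes, and varying the order checks for it.

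We can conclude that the network has fixed a different tilt in each stripe, with average tilt increasing with writing voltage. To put numbers on it, we measure retardation with a compensator or spectrum, since high-order colours are pale, and use the measured gap and E7's indices. Those angles will be effective averages through the thickness, and may be somewhat below the powered values because the director can relax partly when the field is removed.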